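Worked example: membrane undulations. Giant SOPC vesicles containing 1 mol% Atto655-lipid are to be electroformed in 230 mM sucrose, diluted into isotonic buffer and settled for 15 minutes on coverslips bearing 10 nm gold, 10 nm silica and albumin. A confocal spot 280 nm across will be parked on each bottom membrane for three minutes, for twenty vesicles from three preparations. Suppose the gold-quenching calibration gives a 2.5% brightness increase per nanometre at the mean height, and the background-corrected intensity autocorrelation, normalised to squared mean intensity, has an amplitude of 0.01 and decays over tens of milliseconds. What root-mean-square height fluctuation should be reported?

Let's start with the conversion. The normalised autocorrelation amplitude is the intensity variance divided by the squared mean, so 0.01 corresponds to a 10% root-mean-square brightness fluctuation. Dividing by 2.5% per nanometre gives 4 nm, provided that the fluctuation comes from height.

We should check that, because labelled lipids also diffuse in and out of the spot, contributing an amplitude of about one over the number of dyes in view. A spot 280 nm across covers roughly 60,000 square nanometres. At about 0.65 square nanometres per lipid, with two leaflets, we have around 190,000 lipids and therefore 1,900 dyes. Their number fluctuations contribute about 0.0005, only a twentieth of the observed amplitude. To explain the whole signal, we would need just a hundred or so fluorescent molecules in view, far below this labelling level.

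The timing gives us a separate check. With a diffusion coefficient of roughly 5 to 10 square micrometres per second, a lipid crosses the spot in about a millisecond. Our decay takes tens of milliseconds, which suits undulations slowed by the thin water layer beneath the vesicle. Even if we subtract the full diffusion contribution, we only move from 4.0 to about 3.9 nm.

We might also ask whether a single calibration slope is adequate. The quenching curve bends over tens of nanometres, whereas these excursions span only a few, so curvature should make a small correction.

We should report a root-mean-square height fluctuation of about 4 nm, understood as usual as the membrane height averaged over the confocal spot.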